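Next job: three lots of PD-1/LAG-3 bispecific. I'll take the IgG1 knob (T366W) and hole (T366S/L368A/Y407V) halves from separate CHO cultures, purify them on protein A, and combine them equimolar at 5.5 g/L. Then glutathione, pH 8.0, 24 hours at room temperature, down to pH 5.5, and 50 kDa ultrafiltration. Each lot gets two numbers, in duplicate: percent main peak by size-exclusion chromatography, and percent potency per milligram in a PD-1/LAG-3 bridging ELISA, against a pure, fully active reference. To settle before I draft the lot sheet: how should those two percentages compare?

The two numbers measure different things: size exclusion counts material of about 150 kDa, while the bridging ELISA counts molecules carrying both working arms. They diverge to the extent that the main peak contains something unable to bridge.

The obvious candidates are knob-knob and hole-hole homodimers. Random pairing would give only 50% bispecific beneath an excellent main peak, but pairing here is strongly biased. Two knobs clash, two holes pack poorly, and homodimers formed in the separate cultures can dissociate and exchange while glutathione keeps their hinges labile. At 5.5 g/L, each 75 kDa half is present at roughly 37 µM, far above the concentration needed for heterodimer association, and exchange over minutes to hours fits within the day allowed. A ten-point gap would require a tenth of the protein to remain as homodimer. A few percent is more likely, and even a 10% excess of one half leaves only about 5% of the mass without a partner. The 50 kDa membrane will largely retain that excess, but any remaining as free half antibody lowers both numbers.

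Hinge oxidation could also lag. Closing two disulfides per antibody means forming roughly 75 µM of bonds, against about 250 µM dissolved oxygen, for which excess glutathione competes. However, the resulting oxidised glutathione also drives disulfide formation. A heterodimer with an open hinge still holds together through its CH3 domains, so it should both run in the main peak and bridge.

The two percentages should therefore be close, with potency on average a few points below main peak. As a rough illustration, a 90% main peak would accompany 85–90% potency, although ordinary ELISA scatter of around 10% could reverse the order in a given lot. The lot sheet should anticipate agreement within assay precision, with a large, reproducible shortfall prompting a homodimer check by intact mass.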